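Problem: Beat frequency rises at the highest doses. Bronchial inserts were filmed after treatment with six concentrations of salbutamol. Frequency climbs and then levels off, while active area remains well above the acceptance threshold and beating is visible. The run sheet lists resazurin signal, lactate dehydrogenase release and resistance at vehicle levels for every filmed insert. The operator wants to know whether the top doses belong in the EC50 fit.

Frequency and active area are calculated from the same pixel fluctuations, so they can mislead together when a dose kills the tissue. A high-dose rise is therefore suspect when survival is poor or unknown. Here, three independent assays show that the filmed inserts are healthy at every concentration, so that concern does not apply.

Keep all doses, apply the usual area threshold, and fit a sigmoid curve of frequency against log concentration. Report the EC50 with its confidence interval. Faster beating is an expected response to a beta-agonist.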